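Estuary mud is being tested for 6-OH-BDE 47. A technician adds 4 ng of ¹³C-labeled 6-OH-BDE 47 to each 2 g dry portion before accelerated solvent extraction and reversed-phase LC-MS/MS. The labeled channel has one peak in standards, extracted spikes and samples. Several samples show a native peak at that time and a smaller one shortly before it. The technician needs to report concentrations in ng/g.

Question 1: When would an earlier peak belong in the analyte's area, and does that apply here?

Answer: It belongs when it forms from the analyte during the procedure. That happens with 6'-OH-BDE 100, whose native and labeled forms both convert to an earlier-eluting, unidentified OH-pentaBDE, particularly during accelerated solvent extraction. For that compound, parent and product areas are added in each channel before taking the ratio. Here the analyte is a different congener, and its label remains a single peak even after extraction. Conversion would have produced an earlier labeled peak as well, so ordinary single-peak integration is correct.

Question 2: How should the technician calculate the concentrations?

Answer: The usual isotope dilution procedure applies.

1. Locate the labeled peak in each injection, since mud extracts can shift retention.
2. Accept the native peak that coelutes with it, provided the confirmation transition is present.
3. Integrate that peak alone and calculate R = native area/labeled area for every standard, blank and sample.
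4. Fit the standards to R = a × (native/labeled concentration ratio) + b.
5. Calculate C = [(R − b)/a] × M/W, where M is the added label and W is the dry mass. With 4 ng and 2 g, this becomes 2 × (R − b)/a ng/g.
6. Inspect the blanks for contamination, check accuracy with native matrix spikes, and report recoveries with the results.

Question 3: What should be done with the smaller peak?

Answer: It should be left out. With no labeled counterpart, it is evidently another substance in the mud, possibly an isomer that shares the transition. Including it would raise the numerator without changing the denominator and overstate the concentration. The technician should make sure it is adequately separated from the target peak and may record it as unidentified.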